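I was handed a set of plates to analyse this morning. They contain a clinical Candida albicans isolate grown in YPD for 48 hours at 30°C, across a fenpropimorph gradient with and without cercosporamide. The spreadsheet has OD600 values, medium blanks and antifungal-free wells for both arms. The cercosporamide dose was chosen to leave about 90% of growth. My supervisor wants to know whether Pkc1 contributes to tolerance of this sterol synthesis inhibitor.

My first question is whether cercosporamide can give a fair answer. I remember that it misleads when paired with terbinafine, where it can miss a real Pkc1 contribution and reportedly protects hypersensitive mutants. For that drug I would ask for new plates with staurosporine. These plates contain fenpropimorph, though, which cercosporamide is known to enhance in this species. Sharing the ergosterol pathway with terbinafine does not give it the same problem. I can use the data as they are.

I will subtract the blanks and divide each well by the antifungal-free control from its own arm, which removes the small growth cost of cercosporamide itself. Then I will find the lowest fenpropimorph concentration that reduces growth by 80% in each arm.

If that value falls with cercosporamide, I will write that the result supports a role for Pkc1, with genetic confirmation needed for a firm claim. If it stays put, I will do the routine check that our stock enhances micafungin before calling it negative. Nothing here needs redesigning.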